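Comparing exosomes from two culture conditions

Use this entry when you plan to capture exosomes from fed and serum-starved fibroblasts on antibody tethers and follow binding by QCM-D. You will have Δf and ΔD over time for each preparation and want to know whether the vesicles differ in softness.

Most people first extrapolate ΔD/|Δf| linearly to zero shift. Avoid this, because the ratio for tethered exosomes climbs about 40% per tenfold decrease in |Δf|, making the intercept depend on the range fitted.

1. Match vesicle size, tether, buffer, overtone and frequency normalization, because each affects the ratio.
2. Zero both signals just before capture, because offsets distort small readings.
3. Choose one |Δf| that both preparations reach, well above noise, so that both readings are reliable.
4. Compare ΔD at exactly that shift, because the shared drift then cancels.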